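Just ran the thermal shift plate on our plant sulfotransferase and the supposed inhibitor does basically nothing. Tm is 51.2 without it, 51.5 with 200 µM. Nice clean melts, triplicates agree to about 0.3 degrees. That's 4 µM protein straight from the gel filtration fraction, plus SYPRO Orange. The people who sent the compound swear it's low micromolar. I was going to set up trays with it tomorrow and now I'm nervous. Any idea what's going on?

My first suspect is missing cofactor. Many sulfotransferase ligands bind well only once PAP or PAPS has ordered the site, and your purified protein may carry little. Your 0.3 degrees is within noise, but doesn't rule out binding.

Run another plate today with protein alone, inhibitor, 0.5 to 1 mM PAP, and both, all at matched DMSO. PAP doubles as a likely positive control, and you want a further shift beyond it. Also ask the senders which cofactor and pH they used. If the compound is charged, its affinity may depend steeply on pH, so include wells at their pH if your gel filtration buffer differs.

If it stays flat, spin the diluted compound to check for precipitation, then test by activity assay or ITC, since some real binders barely move Tm.

I'd still set trays tomorrow, with 2 mM PAP and about 1 mM inhibitor if soluble, plus some with PAP alone.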